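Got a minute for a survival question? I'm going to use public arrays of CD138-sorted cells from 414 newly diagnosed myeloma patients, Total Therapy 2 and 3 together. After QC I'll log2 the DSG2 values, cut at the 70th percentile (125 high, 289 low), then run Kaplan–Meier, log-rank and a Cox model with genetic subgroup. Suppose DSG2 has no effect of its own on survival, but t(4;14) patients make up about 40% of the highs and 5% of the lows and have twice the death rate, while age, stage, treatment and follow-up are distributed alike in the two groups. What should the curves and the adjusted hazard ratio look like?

The expected separation comes from the mix of patients. Taking the death rate without t(4;14) as 1, your highs start at 0.6 + 0.4 × 2 = 1.40 and your lows at 0.95 + 0.05 × 2 = 1.05. That is a ratio of 1.33, which shrinks slightly as the t(4;14) patients die sooner.

Pooling Total Therapy 2 and 3 could distort this if one regimen worked better and was concentrated in one expression group. You've specified that treatment and follow-up are distributed alike, so that imbalance is absent. Stratifying by protocol is reasonable, but should barely move the estimate.

The handling could also leave a mark. CD138 is shed from stressed cells, bead sorting carries over some other marrow cells, and array batches shift intensities, all of which could move patients across your cutoff. To create an adjusted effect, though, those errors would have to track survival within genetic subgroups, and nothing here suggests they do. Your 40% and 5% already describe the groups as measured, and taking log2 changes nobody's rank.

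So expect the high curve to run modestly below the low one, with a crude hazard ratio of about 1.3. For example, when survival without t(4;14) is 70%, it will be 49% with it, giving about 62% in your highs and 69% in your lows. The log-rank test could easily miss that: assuming 150 deaths, power is roughly one in three. With t(4;14) represented in the subgroup term, the adjusted DSG2 hazard ratio should be about 1.0, with a rough 95% interval of 0.7 to 1.5, while t(4;14) itself comes out near 2. Within each genetic subgroup, the high and low curves should overlap apart from sampling noise.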